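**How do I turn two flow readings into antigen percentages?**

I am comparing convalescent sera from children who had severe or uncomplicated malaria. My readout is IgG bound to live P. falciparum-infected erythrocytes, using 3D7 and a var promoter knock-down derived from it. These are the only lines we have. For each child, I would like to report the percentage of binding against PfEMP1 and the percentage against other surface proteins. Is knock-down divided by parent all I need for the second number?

**Best answer:** You need one more condition. Silencing seems to leave some PfEMP1 on the cell, so your ratio could overstate the other proteins about twofold.

Shave off that residue with a little trypsin. Give stage-matched trophozoites of each line either PBS or 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Add inhibitor, wash, and stain everything together with serum at 1:10. Subtract the uninfected-cell fluorescence and then each preparation's malaria-naive mean.

**Your other-protein percentage is 100 × digested knock-down / mock parent.** Subtract that from 100 for PfEMP1.

You may have heard that trypsin destroys RIFINs too. It does at 1 mg/mL, but they reportedly tolerate this hundredfold lower dose, which cuts most PfEMP1.

The leftover PfEMP1 is an inference with limited support, so pilot 0, 5 and 10 µg/mL with a few bright sera. Both lines should level off together. A parent that stays higher suggests incomplete digestion, differences in other antigens, or a resistant variant that this approach cannot correct. Also run a Western blot to verify that RIFIN and STEVOR survive.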